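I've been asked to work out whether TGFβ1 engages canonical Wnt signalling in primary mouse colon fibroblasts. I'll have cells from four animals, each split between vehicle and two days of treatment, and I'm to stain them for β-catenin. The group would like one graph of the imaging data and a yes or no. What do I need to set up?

My first thought is to graph nuclear intensity, but that only tells me how much protein is there. In human CCD-18Co fibroblasts, TGFβ boosts β-catenin in nucleus and cytoplasm alike without activating Wnt transcription. Results vary among labs, and the pattern isn't established for mouse cells, so I need to test mine.

I'll add a whole-cell dye alongside DAPI and count everything in the cell outside the nucleus as cytoplasm. After subtracting secondary-only backgrounds, I'll divide nuclear mean by cytoplasmic mean, so that uniform brightening cancels. The graph will show this ratio and both intensities, paired by animal.

The yes or no has to come from transcription. I'll collect RNA for Axin2 at 6 and 48 hours, the early sample being for a brief response. CHIR-99021 at 5 µM in the same serum should raise Axin2, and Apc knockdown should raise the ratio over control siRNA. If either doesn't, I'll troubleshoot.

An Axin2 rise with TGFβ means a likely yes, which I'll confirm by TOP/FOP. Brighter nuclei with no rise in Axin2 or the ratio means I'll report accumulation with no detectable activation.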